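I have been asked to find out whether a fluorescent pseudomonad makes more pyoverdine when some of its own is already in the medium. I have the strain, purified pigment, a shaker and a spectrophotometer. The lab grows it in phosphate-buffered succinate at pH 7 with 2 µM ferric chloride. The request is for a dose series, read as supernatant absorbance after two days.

What will my untreated flask be doing? On that ferric chloride, it will probably be iron-limited and producing heavily. Added pyoverdine delivers iron, so a real inducer could look like an inhibitor. I need a quiet baseline, and fresh 2 µM ferrous sulfate can hold one for two shaken days without a chelator, even though Fe(II) oxidizes.

I'll make iron-free medium in acid-washed flasks and add 0, 1, 5 or 10 µM pyoverdine first, so it can bind iron before precipitation. Then I'll dissolve 27.8 mg FeSO₄·7H₂O in 100 mL, filter at 0.2 µm and promptly add 2 mL per liter. A ferric set will run alongside, with everything lightly inoculated. Net synthesis in µM will be A400/0.019 at a 1 cm path, minus the dose.

The evidence for this salt effect is limited to one strain and medium. My ferrous control must therefore grow with almost no pigment, or I'll titrate to the lowest repressing iron level. If 1 µM iron alone also represses, induction by 1 µM pyoverdine would argue against simple sequestration.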